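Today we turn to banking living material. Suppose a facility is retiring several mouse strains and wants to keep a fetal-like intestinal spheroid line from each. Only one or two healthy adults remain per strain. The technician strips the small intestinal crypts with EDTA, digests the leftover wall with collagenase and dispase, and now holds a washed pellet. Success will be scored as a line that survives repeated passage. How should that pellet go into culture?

Most of you would stir it into cold Matrigel, as you do with crypts. Do that and roughly two animals in three may give you nothing, which here means losing whole strains. These cells do much better if they first attach to a surface.

So coat a 24-well plate with 150–200 µL Matrigel per well and let it set. Pipette the cells on top in about 250 µL of liquid EGF/Noggin/R-spondin medium, called ENR. Now wait one hour at 37°C in 5% CO2. That hour is the thing to remember. Afterwards, gently draw off the liquid, cover with 100–150 µL Matrigel, and let that set. Give 500 µL ENR with 10 µM Y-27632 for 48 hours, then feed with basal medium without growth factors. Later passages need only domes.

You can expect lines from most or all animals. Why? Spreading may mimic injury and wake quiescent cells, although that is unproven. The experience comes from one laboratory and from mouse small intestine only, so try both formats on a plentiful strain before touching the rare ones.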